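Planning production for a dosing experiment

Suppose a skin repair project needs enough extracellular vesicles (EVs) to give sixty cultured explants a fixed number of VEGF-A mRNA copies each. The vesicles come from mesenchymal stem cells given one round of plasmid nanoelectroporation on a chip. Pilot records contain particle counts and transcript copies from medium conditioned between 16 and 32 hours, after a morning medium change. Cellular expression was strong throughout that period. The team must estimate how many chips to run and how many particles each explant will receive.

Both estimates depend on which hours of secretion enter the batch, so establish the harvest window before scaling up. The pilot may have discarded its best material at the morning change. EV mRNA can reach its maximum at about 8 hours, together with cellular mRNA, and decline steeply while the cells continue to express. Particle output crests later, at about 12 hours. Scaling from late medium can therefore inflate both the chip order and the particle dose.

First, run a pilot in which the medium is saved and replaced every 4 hours, beginning at poration and ending at 32 hours. Include untreated cells and cells porated with buffer, since the pulse stimulates secretion even without plasmid.

Second, isolate small EVs from each fraction by size exclusion. Measure total particles, N, and total transcript copies, M, per chip. Use DNase-treated RNA, a synthetic mRNA standard curve and controls without reverse transcriptase to distinguish early cargo from residual plasmid.

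Third, calculate yield, Y = ΣM, and pooled loading, P = ΣM/ΣN, from time zero to each possible endpoint. End collection when extra fractions supply mostly particles and few copies. The first 16 hours are a sensible initial choice. If the explants tolerate only a limited particle dose, examine endpoints of 8–12 hours.

Fourth, confirm that the selected pool holds full-length transcript and directs protein production in recipient cells, because a short PCR product can also come from fragments.

Finally, for a dose of D copies, run 60D/Y chips, rounding up and allowing for further handling losses. Each explant receives D/P particles. If late medium halves P, the same mRNA dose requires twice as many particles.

The suggested hours are supported only for a narrow set of conditions. Repeat the time course whenever the cells, cargo or pulse settings change.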